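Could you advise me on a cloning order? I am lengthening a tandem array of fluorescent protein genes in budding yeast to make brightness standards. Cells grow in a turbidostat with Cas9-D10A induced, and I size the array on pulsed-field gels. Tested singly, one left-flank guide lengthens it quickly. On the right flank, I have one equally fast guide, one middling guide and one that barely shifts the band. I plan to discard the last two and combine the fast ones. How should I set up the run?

Pair your fast left guide with the middling right guide first, and keep the feeble one as another candidate. Two strong nicks can yield less than their sum or stall, whereas a guide that barely works alone can multiply a strong partner's effect.

Run all three pairs, each single guide and a no-guide control in triplicate in your final strain, because strength depends on position. Divide the mean added length by repeat length and by generations, then choose the largest gain. Evidence for this pairing rule is limited, so let those gels decide.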